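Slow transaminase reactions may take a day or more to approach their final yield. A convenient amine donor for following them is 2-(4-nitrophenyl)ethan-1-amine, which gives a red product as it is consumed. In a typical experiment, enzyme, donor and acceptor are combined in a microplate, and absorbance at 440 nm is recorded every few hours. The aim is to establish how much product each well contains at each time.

Shake the plate upside down, tightly sealed with clear adhesive film, so that the liquid contacts the adhesive. The red product is insoluble, and in an upright plate it makes an opaque suspension that permits only rough estimates. In an inverted plate it coats the film transparently, and its absorbance can be calibrated against fully reacted pyruvate standards treated alike, up to 1.0 mM product. Take every reading with the plate upright and the same film in place, then invert it again. Resealing discards the coating and makes all later values too low.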